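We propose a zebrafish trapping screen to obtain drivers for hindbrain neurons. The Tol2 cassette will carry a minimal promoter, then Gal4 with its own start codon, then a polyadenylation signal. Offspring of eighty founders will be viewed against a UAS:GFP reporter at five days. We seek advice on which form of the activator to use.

Review. Any screen that relies on the surrounding genome to supply its activator risks missing insertions that signal too faintly. That is a real problem when Gal4 can only be translated as part of a trapped protein. Attenuated Gal4-FF can then yield nothing, probably because a weak activator is both scarce and hampered by its partner, so Gal4-VP16 is the default in those vectors.

This cassette, however, starts its own translation and makes free Gal4, an arrangement in which Gal4-FF works well. The customary choice is therefore sound. The applicants should use Gal4-FF, raise their eighty founders, and cross them to the reporter as proposed.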